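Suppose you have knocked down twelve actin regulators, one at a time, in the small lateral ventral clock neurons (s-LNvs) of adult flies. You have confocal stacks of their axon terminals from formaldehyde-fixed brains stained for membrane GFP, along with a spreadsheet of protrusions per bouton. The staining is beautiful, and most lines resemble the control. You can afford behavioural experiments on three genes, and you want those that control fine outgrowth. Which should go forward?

You cannot choose from that spreadsheet yet. In life, s-LNv boutons carry numerous thin filopodia, and these are lost on fixation, probably because such slender membrane is hard to stabilise. The arbor keeps its shape, so nothing warns you. A knockdown that abolishes filopodia could look just like your control, and you would discard the very gene you wanted. Brighter antibodies and sharper optics cannot bring them back, and you should not assume stronger fixative will save them.

So count again, using native fluorescence in unfixed brains.

First, match the reporter, its copy number and the temperature across lines. Both membrane-targeted reporters and temperature may influence remodelling, so if you warm the knockdowns, warm the controls too.

Next, run a pilot with repeated stacks. Note when beading, swelling or sustained changes in counts begin, because that sets your deadline. About 15 minutes from dissection is a starting point, though not a validated limit.

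Then alternate genotypes within one narrow circadian window, over as many days as you need. Dissect one brain at a time in physiological saline without tugging its dorsal surface. Use no fixative, detergent or mounting medium. Settle it in saline on poly-lysine-coated glass, posterior surface towards the objective, with spacers under any coverslip. Image at once with a high-aperture water-immersion lens, low laser power and fast stacks, and write down the delay.

Score branches, boutons and filopodia separately and blind. Report filopodia per bouton and per terminal, with each brain as one replicate. Check that counts track neither delay nor reporter brightness. Confirm important changes in arbor shape with a cytosolic reporter, though it may show the thinnest processes poorly.

Now rank your genes, remembering that an explant may differ from a brain inside a fly. And keep your old stacks, because they still tell you about gross spread and complexity.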